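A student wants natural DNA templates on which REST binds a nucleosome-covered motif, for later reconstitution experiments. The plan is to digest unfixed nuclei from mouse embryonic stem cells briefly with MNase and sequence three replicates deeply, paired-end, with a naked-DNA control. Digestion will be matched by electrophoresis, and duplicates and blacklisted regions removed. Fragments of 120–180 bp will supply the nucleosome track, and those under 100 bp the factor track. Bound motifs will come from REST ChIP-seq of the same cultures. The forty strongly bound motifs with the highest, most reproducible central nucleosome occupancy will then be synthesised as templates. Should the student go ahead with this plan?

Consider one REST motif as the nuclei are prepared. In some cells it carries REST and its corepressors, with nucleosomes pushed to either side. In others it may be unbound and wrapped in a nucleosome. During the unfixed washes, REST may also leave. MNase then cuts whatever is exposed, and the proteins are stripped away before sequencing. From that moment, a fragment retains its length and position but no record of what protected it.

A 150 bp fragment over the motif could therefore come from a nucleosome with REST on it, a nucleosome in a cell where REST was absent, or a large REST complex containing no histones. The last is a real risk after brief digestion, which leaves flanking DNA incompletely trimmed, though labs' results differ on whether bound factors leave footprints this long. Such a footprint would enter the nucleosome track, and choosing strongly bound sites with the highest central signal could actively enrich for it. ChIP-seq from the same cultures shows that REST binds the locus, but cannot place it on the same molecule as a histone.

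The naked-DNA control addresses MNase sequence preference, matched digestion limits variation between samples, and filtering removes common amplification and mapping artefacts. None identifies the protecting protein, and a REST footprint could reproduce perfectly across three replicates. Reconstitution would not reliably expose the mistake either, because most DNA of this length will form a nucleosome in vitro.

The student should keep the sequencing but hold the synthesis for one added experiment. Lightly crosslink the cells, digest to mononucleosomes, immunoprecipitate REST and then recapture with an H3 antibody, using IgG in the second step to define background. Sites yielding enriched, nucleosome-length fragments with the motif well inside them should be ranked and synthesised, even if fewer than forty qualify. Sites where histone-associated fragments only flank the motif should be dropped. If none qualifies, the templates should not be ordered as natural examples of REST bound to a nucleosome.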